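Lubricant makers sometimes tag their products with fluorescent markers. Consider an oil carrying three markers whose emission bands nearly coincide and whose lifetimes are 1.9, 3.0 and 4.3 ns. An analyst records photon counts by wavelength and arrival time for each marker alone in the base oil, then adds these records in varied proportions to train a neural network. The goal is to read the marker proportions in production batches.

Prepare these data so that the network learns decay shapes. After summing the references, discard dim wavelength channels with one fixed mask and divide each remaining decay by its own peak height. Process the production samples identically. The dim channels must go because rescaling magnifies their noise.

Dividing the entire matrix by one number would preserve small spectral differences. A network can learn these, but real blends may not reproduce them, so large biases can accompany excellent synthetic scores. Evidence for this remedy is limited, so try both scalings on weighed blends.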